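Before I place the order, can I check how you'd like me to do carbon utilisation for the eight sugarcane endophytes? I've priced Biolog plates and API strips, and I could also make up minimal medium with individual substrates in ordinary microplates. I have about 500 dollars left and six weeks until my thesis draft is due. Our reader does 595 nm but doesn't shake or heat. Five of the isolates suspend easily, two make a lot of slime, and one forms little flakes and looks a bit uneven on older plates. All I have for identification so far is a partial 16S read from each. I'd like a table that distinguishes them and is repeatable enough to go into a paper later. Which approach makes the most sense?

I'd make your own microplates, since replicating Biolog would probably exhaust your budget. Biolog is better for broad profiling later, and API 50 CH mainly for acid producers.

Try about 20 filter-sterilised substrates at 0.2% in minimal medium with ammonium and vitamins. Inoculate washed cells at OD 0.02 in 150 µL triplicates, including no-carbon and uninoculated controls. Incubate in a humid box at 28 to 30°C and read on days 0, 2, 4 and 7. Do three independent runs, fixing your positive threshold beforehand.

Restreak the flaky isolate now, since it could be mixed. Mixed clumps can survive streaking, so if two colony types persist, try five minutes' hard vortexing in sodium deoxycholate dilute enough to spare both, then replate and check each breeds true. If it's pure and still clumps, score it on agar with the same substrates. Preculture the slimy pair on low-sugar medium.

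Spend the remainder on near full-length 16S, which you'll want for the paper.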